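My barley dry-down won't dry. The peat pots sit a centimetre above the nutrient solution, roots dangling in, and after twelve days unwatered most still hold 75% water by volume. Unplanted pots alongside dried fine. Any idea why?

Most likely the dangling roots are wicking solution up into the peat. Wet, parallel roots cling together, and the channels between even a few can keep a small pot nearly saturated. A centimetre is an easy lift, and your dry unplanted pots argue against spray or humidity. Roots may also release water internally drawn from below, and the barley has little need to drain the peat.

Look for wet bundles before moving anything, since lifting can create them. Then weigh a few pots daily for three days against unchanged ones:

- Widen the gap to 4 or 5 cm, keeping the tips submerged and separating the root bundles. Steady weight loss points to wicking and gives you the fix.
- Lift others clear of the solution altogether. If only these dry, uptake from below is keeping the peat wet.

If you want drought stress, withdraw the solution regardless, since submerged roots keep the shoots supplied. Next time, use larger pots containing all the roots and water to target weights.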